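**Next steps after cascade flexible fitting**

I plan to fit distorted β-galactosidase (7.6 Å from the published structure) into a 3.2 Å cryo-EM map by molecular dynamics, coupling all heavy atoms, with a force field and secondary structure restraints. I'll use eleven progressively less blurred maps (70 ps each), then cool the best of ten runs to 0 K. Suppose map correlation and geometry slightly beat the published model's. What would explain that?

Let's follow the protein through the run. It starts badly displaced, with its secondary structure held together, and first feels a broad, smooth pull from the blurred map. Domains and helices can slide home without catching in the wrong fine features. As the map sharpens, the backbone and then the side chains settle into narrower wells. Our total of 770 ps would be far too short for spontaneous folding, but this is steered motion of a largely folded molecule. Throughout, the force field penalises clashes and bad torsions, and cooling finally removes thermal jitter, leaving a relaxed structure in the same basin.

Could we be pulling atoms into noise? We are coupling every heavy atom and scoring against the fitted map, so a little of that is possible. But at 3.2 Å the backbone and many side chains are well defined, and bonded atoms cannot chase noise peaks independently. Coupling strong enough to cause serious overfitting would usually strain the geometry, whereas ours improves. Noise could contribute to a tiny correlation advantage, especially after picking the best of ten runs, but it cannot plausibly explain recovery from 7.6 Å to a fit of published quality.

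We should also ask what the comparison means. The published model is itself an imperfect interpretation of the density, with some residual clashes and strained rotamers. Our procedure optimises nearly the same things we are scoring, so a slight win is unsurprising.

The likeliest explanation is that the cascade worked: it recovered essentially the published conformation, and the map forces, force field and final cooling polished local fit and stereochemistry. We can call it a comparably good, slightly better refined model. To claim that it is more accurate, we would refit against one half-map and check that the advantage persists against the other.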